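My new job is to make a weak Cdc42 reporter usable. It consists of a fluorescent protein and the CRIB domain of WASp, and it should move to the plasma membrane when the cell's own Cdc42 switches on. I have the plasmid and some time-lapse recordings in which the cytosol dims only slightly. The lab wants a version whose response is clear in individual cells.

I need stronger binding while keeping the reporter cytosolic at rest. That argues against a direct CRIB repeat, which can coat the membrane without stimulation even when weakly expressed. This has only been shown qualitatively for one construct, so I should inspect my own baselines.

I will compare the original with two designs that partly avoid the problem: one with the fluorescent protein between two CRIBs, and one with a single CRIB on dimericTomato. Anything with a strong resting rim relative to free fluorescent protein is out.

In dim cells, I will then bring the ITSN1 catalytic region to the membrane with rapamycin and film for five minutes. My score is 100 × (1 − after/before), using background-corrected cytosolic intensity. I expect the dimer to lose nearly a third, about twice the single domain's loss, with the sandwich in between.

I also need a rising membrane-to-cytosol ratio and a membrane marker to rule out movement. Finally, I will try Rac and Rho activators and nuclear-anchored active GTPases, since the dimer can bind overexpressed active Rac1.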